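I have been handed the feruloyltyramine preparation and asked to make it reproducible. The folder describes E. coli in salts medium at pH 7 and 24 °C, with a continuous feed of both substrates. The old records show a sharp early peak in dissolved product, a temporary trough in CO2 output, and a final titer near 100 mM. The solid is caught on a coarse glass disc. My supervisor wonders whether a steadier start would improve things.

What stands out is that the solid forms among living cells and then has to stay on a disc that lets those cells through. Filterability is therefore what I must protect, and a tidy concentration curve tells me little about it.

My instinct would be to seed away the peak. With this product, however, an initial dose of crystals or crude cake tends to choke the filter. I would still get the CO2 trough, perhaps with a better recovery, and I would finish at about the same titer.

So I will write the peak into the procedure as expected behavior and specify that no solid is added. I will wait out a trough lasting up to about five hours, and intervene if it persists while substrate piles up. I will also schedule vacuum filtration for harvest day, so that broth never spends a long weekend in the cold room.

Little work supports the warning about seeds. If spontaneous precipitation ever fails me, I can test them beside an unseeded vessel, scoring drainage time and product recovered.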